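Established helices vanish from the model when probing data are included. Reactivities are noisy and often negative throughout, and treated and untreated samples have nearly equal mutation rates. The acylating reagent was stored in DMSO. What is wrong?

Your reagent has most likely hydrolyzed. DMSO absorbs water, which destroys acylating reagents, especially 1M7. With almost no modification, background subtraction leaves noise, and normalization inflates it into false restraints that break real helices. Discard these reactivities.

Make a new stock from desiccated solid in freshly opened anhydrous DMSO just before use. Typical final conditions at 37 °C and pH 8 are 10 mM 1M7 for 75 seconds or 50 to 100 mM NAI for 10 to 15 minutes, with no more than 10% DMSO.

Before repeating everything, compare old stock, fresh stock and DMSO alone on a small, known RNA. Primer extension on a gel is enough, and extra stops with only the fresh stock confirm the diagnosis.

If the old stock works, check these in order:

- Reverse transcription may not be recording adducts. Standard MaP uses SuperScript II with 6 mM freshly added manganese chloride replacing magnesium, for three hours at 42 °C.
- If you probed cells, uptake may be poor, so try NAI or 2A3.
- If both mutation rates are high, suspect sample mixing or poor read quality. If both are low, run a no-RT control for contaminating DNA.

Refold once treated rates clearly exceed background, ideally at 5,000 reads per nucleotide. DMS is a good fallback if acylation stays weak.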